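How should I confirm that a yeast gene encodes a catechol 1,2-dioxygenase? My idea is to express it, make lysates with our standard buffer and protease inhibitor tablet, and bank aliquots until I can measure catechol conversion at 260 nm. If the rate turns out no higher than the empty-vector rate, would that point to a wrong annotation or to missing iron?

Best answer: Neither would follow, because that preparation could silence a working enzyme. With His-tagged Acdo1p made in its native Blastobotrys raffinosifermentans, cOmplete EDTA-free cocktail can eliminate over 90% of activity, liquid nitrogen freezing eliminates it all, and lysate loses around half in a day at 4°C. Related enzymes deserve the same care.

Lyse fresh cells cold, near pH 7.5, with no cocktail or EDTA, and measure immediately alongside empty-vector and known-active controls. Save questions about iron or annotation until soluble protein stays inactive under those conditions.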